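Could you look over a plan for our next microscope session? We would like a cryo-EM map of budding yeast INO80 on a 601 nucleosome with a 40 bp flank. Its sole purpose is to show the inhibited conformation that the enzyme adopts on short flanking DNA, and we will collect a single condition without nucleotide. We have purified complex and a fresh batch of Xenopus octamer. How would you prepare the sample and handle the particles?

Go ahead and assemble your Xenopus octamer on the 40 bp flank DNA. Histone source matters when you want yeast INO80's sliding speed or its response to nucleotide, because frog nucleosomes slide much more slowly and miss the change caused by ADP/BeFx. Those questions call for yeast H2A, H2B and H3. You are after the inhibited conformation on a short flank, and that appears with either source, so new histones would add work you don't need.

After salt dialysis, confirm on a native gel that you have a single nucleosome species with little free DNA. Titrate INO80 against it in a small binding test, and choose a ratio that shifts most of the nucleosomes without causing aggregation. Freeze grids without nucleotide, then screen for intact complexes, thin ice and a good spread of views.

In processing, remove junk, select the nucleosome-bound particles and classify them in three dimensions. Refine the well-defined classes, using local refinement where parts are blurred. Build your model of the inhibited state from this Xenopus sample.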